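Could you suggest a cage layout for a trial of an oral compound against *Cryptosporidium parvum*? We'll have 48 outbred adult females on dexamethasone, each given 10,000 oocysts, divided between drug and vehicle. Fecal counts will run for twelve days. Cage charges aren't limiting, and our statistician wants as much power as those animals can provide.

Maximizing power usually suggests maximizing independent units. That arithmetic assumes that splitting subjects up leaves their response unchanged. If separation shrinks the signal, extra replicates may not repay the loss.

Here, 48 separate cages could undermine your vehicle arm. Singly housed immunosuppressed mice can shed sixfold to dozens of times less, and about ten of your 24 controls might never test positive, against one or two in groups. The cause is unknown and the figures rough, but an effective compound could appear useless.

Use twelve cages of four, randomizing six to each arm. Mark the mice and sample each repeatedly, separating it for only about ten minutes in a clean beaker. Ask your statistician to multiply the sample size for independent animals by 1 + 3ρ, trying several within-cage correlations for ρ and using pilot counts from grouped controls. If 48 falls short, add more cages of four.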